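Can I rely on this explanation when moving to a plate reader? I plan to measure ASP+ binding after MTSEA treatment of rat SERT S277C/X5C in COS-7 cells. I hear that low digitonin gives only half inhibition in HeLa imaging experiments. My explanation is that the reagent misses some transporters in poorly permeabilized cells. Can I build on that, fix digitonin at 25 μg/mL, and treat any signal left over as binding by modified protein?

A half-inhibited reading arises when modified transporters, which no longer bind, are averaged with unmodified ones in poorly permeabilized cells. Your explanation is right for Cys277 in HeLa cells, where 25 μg/mL digitonin makes inhibition complete. That dose needs checking in COS-7 cells, however, and a whole-well reading also collects intracellular fluorescence.

Run 1 μM to 5 mM MTSEA at 25 μg/mL and two higher doses, for five minutes at 22 °C. Wash, incubate with 10 μM ASP+ for five minutes, and wash three times rapidly. At every dose, subtract wells containing 10 μM fluoxetine, normalize to MTSEA-free wells, and include the parent without Cys277. Image matching wells to confirm that the reader tracks membrane binding, since that is the readout you need once detergent has undermined uptake.

Build the assay on the lowest digitonin dose that gives maximal inhibition and retains specific binding. Treat leftover signal as an access problem until inhibition has leveled off with both detergent and MTSEA.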